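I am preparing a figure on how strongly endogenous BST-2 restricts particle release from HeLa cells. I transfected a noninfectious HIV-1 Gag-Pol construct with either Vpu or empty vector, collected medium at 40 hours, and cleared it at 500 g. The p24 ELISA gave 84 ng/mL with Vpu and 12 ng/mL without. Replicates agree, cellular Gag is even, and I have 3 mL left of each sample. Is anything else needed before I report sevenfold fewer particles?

Yes, you need to measure how much of that p24 is in particles. BST-2 tethers particles, but free capsid may still reach the medium and could make up most of your 12 ng/mL. Sevenfold in clarified medium can then correspond to something like 20–40-fold in pellets. Good replicates and even expression cannot exclude this. The evidence across labs is mixed, so test your samples instead of applying a correction factor.

1. Reserve an input aliquot of each sample. Spin equal volumes, such as 1 mL, at 23,000 g for three hours. Ultracentrifugation through 20% sucrose is an alternative that reduces soluble carryover.

2. Run the ELISA on input, resuspended pellet and remaining supernatant. Convert to nanograms, and check that the two fractions add up to what you loaded. Losing part of the tiny pellet without Vpu would exaggerate restriction.

3. Calculate f = pellet p24 / input p24 for each condition. This is the deciding comparison, because sevenfold is adequate only if the two values are similar.

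4. Report pellet p24 with Vpu divided by pellet p24 without it, accounting for cellular Gag. In your case, pellet ratio = 7 × f(with Vpu) / f(without Vpu). Hypothetical fractions of 0.72 and 0.18 would give 28-fold.

5. Immunoblot serial dilutions of the Vpu pellet, and find the dilution whose capsid band matches the restricted pellet. Compare Gag processing too, since many ELISAs detect uncleaved Gag poorly.

If the figure cannot wait, write that supernatant p24 was sevenfold lower and that the particle effect is probably at least as large, possibly several times larger. Do not turn that into a percentage of particles retained.

Two limits remain after pelleting. Antigen reflects particle number only if Gag per particle is comparable, and your design captures only the restriction that Vpu relieves.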